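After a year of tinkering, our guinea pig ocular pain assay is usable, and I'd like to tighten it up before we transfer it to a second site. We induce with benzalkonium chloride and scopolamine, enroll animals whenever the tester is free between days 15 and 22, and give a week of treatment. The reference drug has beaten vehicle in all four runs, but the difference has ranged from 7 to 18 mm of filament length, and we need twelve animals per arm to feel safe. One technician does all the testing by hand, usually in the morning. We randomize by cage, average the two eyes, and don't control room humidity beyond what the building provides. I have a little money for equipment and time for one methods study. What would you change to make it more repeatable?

I would fix the enrollment day first, at day 21, and keep both inducing agents going through treatment. With 0.2% benzalkonium plus scopolamine, guinea pig corneas tend to be injured and nearly numb around day 10, then hypersensitive by day 21 on unchanged dosing. The crossover is not well mapped, so your day 15 animals may still be in transition, which confounds baseline and drug response. Stagger induction to fit the tester's calendar, and plot your existing baselines and responses against enrollment day as a check. Some of your spread is also sampling noise: if the animal standard deviation is 8 mm, each run's difference has a 95% margin of about 7 mm.

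Next, take baselines on two consecutive days, enroll against a preset increase from pre-induction sensitivity once edema and ulcers have largely resolved, and randomize individual animals within baseline blocks. If treatments must stay separated by cage, use more, smaller cages and account for cage in the analysis. Keep averaging the eyes, and use baseline as a covariate. Code the bottles, and test within the same two morning hours at a fixed interval after dosing. Recheck the corneas at the end, since injury can mimic analgesia.

Spend the money on humidity loggers and a humidifier or dehumidifier, aiming for about 40 to 50% at both sites, since humidity affects both the eye and the nylon's stiffness. Add spare filaments and check their force weekly on an analytical balance. A simple guided mount will help standardize the approach. Write down the response rule, such as starting at 60 mm and shortening by 5 mm until three of five central touches cause a blink.

For the methods study, follow about twelve induced animals given vehicle and six uninduced controls twice weekly through day 29, including slit lamp examinations. Have your technician and the second site's tester measure each animal blind, in balanced order, at least 30 minutes apart, and repeat some sessions the next day. This checks that day 21 falls after the crossover in your hands and separates tester, day and animal variation. Film it for training.

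Keep twelve per arm until those data justify fewer, and have the new site pass one reference versus vehicle run before testing unknowns. Four wins in four runs is a sound starting point.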